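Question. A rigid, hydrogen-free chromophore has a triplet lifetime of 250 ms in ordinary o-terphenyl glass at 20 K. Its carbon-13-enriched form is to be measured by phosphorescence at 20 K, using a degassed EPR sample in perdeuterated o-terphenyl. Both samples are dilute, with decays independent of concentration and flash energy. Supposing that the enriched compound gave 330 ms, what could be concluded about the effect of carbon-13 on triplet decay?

Model answer. Triplet–triplet annihilation can be dismissed, because neither concentration nor flash energy affects the decays.

However, the molecule and its environment have both changed, and the process being compared is very slow. Because parallel rates sum, a tiny absolute change in environmental quenching can produce a large proportional change in a long lifetime.

The rates here are 4 and about 3 s⁻¹. Deuterating frozen toluene can cause a difference of this size in a hydrogen-free fullerene, probably through weaker energy transfer to solvent vibrations. Whether o-terphenyl behaves likewise needs testing, but if so, carbon-13 would be credited with the host's effect.

Nothing can yet be attributed to enrichment, since deuterating the glass alone may lengthen a lifetime by a third without any hydrogen on the chromophore. Remeasure the unenriched compound in identically prepared deuterated glass, allowing for about 350 ms and recording for at least 1.75 s. A value near 330 ms would implicate the host, whereas one near 250 ms would support an effect of carbon-13.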